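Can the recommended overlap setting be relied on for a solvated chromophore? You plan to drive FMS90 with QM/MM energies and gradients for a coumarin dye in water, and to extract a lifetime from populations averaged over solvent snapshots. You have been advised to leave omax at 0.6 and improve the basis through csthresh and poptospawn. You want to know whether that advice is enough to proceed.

Yes, proceed on that basis. A value of 0.6 avoids the extra slowdown that 0.1 and 0.9 cause in a two-dimensional butatriene cation model, and full-dimensional trans-azomethane populations are insensitive to omax near 0.6. In both, lowering csthresh converges the populations. The effect of extreme omax values in full-dimensional systems remains unestablished, but avoiding them is inexpensive.

QM/MM forces do not alter the spawning logic. A child still needs more than omax overlap with its parent and, after back-propagation, less than omax with existing functions, so a larger value does not mean a more complete basis.

Keep poptospawn at 0.01 or lower. Decrease csthresh until populations level off, since it can outweigh omax. As with any new system, run a few identical snapshots and velocities at both 0.4 and 0.6, comparing populations and accepted and rejected spawn counts. Conservation checks cannot detect missed spawns.

If results diverge, confirm with more snapshots, then try reducing omax for parent-test failures or increasing it for redundancy failures. If they coincide, retain 0.6.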